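Extract screening aims to discover proteins that bind the bacterial messenger pppGpp. Some selective binders miss the hit cutoff, probably because proteins that bind a related nucleotide add background. Retesting only the hits leaves them undiscovered.

Vessel tracking aims to time fishing trips by positions recorded in port. When transmitters stop reporting there, real arrivals go uncounted and trips look too long. In both jobs, an early yes-or-no test hides one kind of true case.

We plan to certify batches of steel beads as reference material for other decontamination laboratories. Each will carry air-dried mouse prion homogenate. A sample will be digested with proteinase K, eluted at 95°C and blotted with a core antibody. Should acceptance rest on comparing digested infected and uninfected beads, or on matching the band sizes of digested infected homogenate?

Matching a standard specimen is another such gate, and valid cases that differ from it are lost together. The 6–8 kDa downshift would act as the hit cutoff or port record, potentially condemning sound batches.

Choose the bead comparison. Prion protein digested on steel can give fainter bands with no change in size, perhaps because the metal shields cleavage sites. Prepare both bead types identically and confirm clear undigested signals. Start at 25 µg/mL for 30 minutes at 37°C, using the homogenate's shift to check the enzyme. Accept batches that retain signal while uninfected beads clear, with no required shift or intensity ratio.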